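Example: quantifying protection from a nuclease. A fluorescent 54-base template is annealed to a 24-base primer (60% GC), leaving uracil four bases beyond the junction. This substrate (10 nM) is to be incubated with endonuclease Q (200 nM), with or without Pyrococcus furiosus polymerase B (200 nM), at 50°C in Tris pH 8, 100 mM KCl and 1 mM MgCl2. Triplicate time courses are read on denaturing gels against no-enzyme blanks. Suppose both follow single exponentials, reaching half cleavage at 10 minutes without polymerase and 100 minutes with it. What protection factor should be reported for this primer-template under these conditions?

We can turn each half-time into a rate using ln 2 divided by the time, giving 0.069 per minute without polymerase and 0.0069 with it. Their ratio measures protection provided both reactions present the same substrate.

Could the primer melt at 50°C? That wouldn't cancel, because polymerase might stabilise a junction that falls apart in the control. However, a 24-base duplex with 60% GC in this salt should melt at roughly 65°C, even at 10 nM. We would need that estimate to be about ten degrees too high before melting mattered, which is unlikely.

The polymerase also brings a proofreading exonuclease, unless it is an inactivated variant, and our no-enzyme blanks don't control for that. It could trim the primer, but its uracil-binding pocket also grips single-stranded DNA, so trimming needn't expose the site. A substantial change in protection during incubation should also bend the time course away from the single exponential we see. We simply quantify the uracil-specific cleavage band.

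We should report a protection factor of 10, from 100 minutes divided by 10 minutes. This corresponds to a 90% reduction in cleavage rate at these enzyme concentrations, in this buffer at 50°C.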